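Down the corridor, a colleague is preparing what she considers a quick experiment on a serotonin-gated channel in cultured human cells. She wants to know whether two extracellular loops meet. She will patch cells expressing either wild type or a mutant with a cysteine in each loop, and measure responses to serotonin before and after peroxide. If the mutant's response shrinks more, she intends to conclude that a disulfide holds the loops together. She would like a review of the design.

The design needs both single cysteine mutants before it can support that conclusion. As written, it cannot distinguish an effect of joining two cysteines from an effect of having either one. In mouse ENaC expressed in oocytes, a lone engineered cysteine can substantially increase inhibition by peroxide, and the current stays down after DTT. For her receptor and cells, she should regard each cysteine's peroxide sensitivity as unknown.

I recommend the following revision.

First, she should express wild type, the two singles and the double in parallel. At a holding potential suited to the cells, she should establish steady responses to identical serotonin pulses, spaced to allow recovery from desensitization.

Second, every construct should receive both oxidant and reductant. A reasonable first schedule is 0.045% peroxide for 3 minutes, 1 minute of washing and 2 minutes of fresh 10 mM DTT, with test pulses after the wash and after DTT.

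Third, she should subtract the holding current and divide each evoked response by that cell's initial response. The deciding comparison is between each single mutant and wild type. If neither single shows extra inhibition, peroxide is suitable, and a DTT-reversible loss peculiar to the double supports her contact.

Fourth, extra DTT-resistant loss in either single should prompt a change to copper, with all four constructs in fresh cells. The first thing to try is the schedule that works at an affected ENaC pair: 1 µM copper sulfate for 40 seconds, a wash, then 10 mM DTT for 1 minute.

Finally, she should accept a copper effect only if it depends on both cysteines, remains after washout and is reversed by DTT, and otherwise change the dose, reagent or pair. She should call an accepted effect copper-induced linking, because copper may join only some receptors or bridge the cysteines itself.

My recommendation is to make the two single mutants now and add a DTT line to the rig before booking the recording week.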